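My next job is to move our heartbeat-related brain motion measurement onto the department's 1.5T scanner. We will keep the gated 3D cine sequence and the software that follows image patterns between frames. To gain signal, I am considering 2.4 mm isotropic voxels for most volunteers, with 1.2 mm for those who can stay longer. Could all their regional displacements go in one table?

I cannot assume large voxels will understate movement. In human brain balanced steady-state cine at 3T, 3D q-aMRI reads higher beyond about 1.8 mm, despite matched processing. Whether that carries over to 1.5T isn't established.

I'll scan one representative volunteer at 1.2, 2.4, 1.2 and 2.4 mm in one session, match matrix and physical smoothing, and compare regional displacements in millimetres. If resolutions differ clearly more than repeats, voxel size affects my measurement. My default will be one size between 1.2 and 1.8 mm for everybody, with coarser scans tabulated separately.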